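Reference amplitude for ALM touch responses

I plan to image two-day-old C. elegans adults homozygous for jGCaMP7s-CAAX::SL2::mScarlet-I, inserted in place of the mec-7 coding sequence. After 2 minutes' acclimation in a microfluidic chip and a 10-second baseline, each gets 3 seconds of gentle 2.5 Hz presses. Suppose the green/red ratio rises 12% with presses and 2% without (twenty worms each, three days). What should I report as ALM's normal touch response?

Let's start with what these worms have in ALM, and what they have lost. We have added a calcium buffer at the membrane, which could disturb the cell. At a rough guess of a few to tens of micromolar reporter, with four sites each, it could slow and somewhat blunt a transient. But the touch channel carries mainly sodium and opens within milliseconds, upstream of most calcium entry, and touch neurons generally tolerate GCaMP. We would expect modest distortion from this.

Next we compare timescales. Three seconds at 2.5 Hz gives seven or eight presses, 0.4 seconds apart, whereas jGCaMP7s takes roughly a second or more to decay. The presses therefore sum, and this high-affinity sensor could approach saturation. However, a healthy ALM under effective stimulation should give a rise of roughly many tens of percent to severalfold. Our net rise of about 10 percentage points is small and hardly suggests a ceiling.

The thing that has actually run out is MEC-7. We replaced its coding sequence on both chromosomes, so these worms are nulls. SL2 lets us make two reporters from one transcript, but neither supplies the missing beta-tubulin. Touch neurons need MEC-7 for their 15-protofilament microtubules, and without it transport and mechanoreceptor currents are badly impaired and the animals are insensitive to gentle touch. The promoter still works, so the cells can glow convincingly, and repeated presses may still elicit a residual signal.

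We should therefore report no normal amplitude from this strain. The result is a 12% rise against 2% without presses in mec-7 null ALM, and it probably understates the normal response substantially, by a factor we cannot recover from these data. For the reference value, we should express the reporter from a single-copy insertion at a neutral site with mec-7 intact, confirm normal eyelash-touch behaviour, and repeat the same protocol.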